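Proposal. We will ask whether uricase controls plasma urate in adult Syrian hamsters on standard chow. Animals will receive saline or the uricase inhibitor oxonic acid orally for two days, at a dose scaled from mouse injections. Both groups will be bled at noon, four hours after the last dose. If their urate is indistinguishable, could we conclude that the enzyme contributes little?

Review. Daily rhythms might seem a concern, but both groups are bled at the same hour.

My reservation is that importance is being judged from an incomplete block under a light load. Whatever function survives may carry that load, making a needed component look dispensable. Membrane biochemists meet this when weakly anchored proteins resist cold detergent as well as firmly anchored ones do, and differ only on moderate warming. Standard chow may be your cold extraction, leading you to underrate uricase.

For hamsters this is only a suspicion. In ICR mice, however, 1.5 g/kg orally twice daily for up to three days can leave four-hour urate near baseline, and adding an equal dose of the precursor inosine yields only about 120 µM. Laboratories differ: 250 mg/kg daily for seven days can raise it in Kunming mice, with kidney injury. Please establish tolerated hamster doses, then pilot saline, inhibitor, inosine and both, sampling at one, two, four and eight hours. A rise with the combination beyond inosine alone would argue against your conclusion.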